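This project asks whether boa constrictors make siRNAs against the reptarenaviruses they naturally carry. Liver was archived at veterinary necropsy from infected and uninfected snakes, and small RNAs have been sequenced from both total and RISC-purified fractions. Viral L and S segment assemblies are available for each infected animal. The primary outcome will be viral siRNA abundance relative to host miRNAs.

We will use soft-clipped alignment to find any terminal viral reads with a non-templated 5′ G and count them separately, retaining all other terminal reads. In LCMV, another arenavirus, such RNAs are abundant, appear largely Dicer-independent and remain after RISC purification. They peak at 20 nt but extend into the siRNA window, so size alone can overcount.

1. We will confirm that the assemblies have complete termini and map 18–32-nt reads to a combined host and viral reference. STAR will run in local mode without splicing, with at least 16 matched bases, a mismatch fraction of at most 0.1, and length-scaled score and match thresholds of zero. Multimappers will be kept and counted once, because segment ends resemble each other.
2. We will accept up to three clipped bases and include them in read length, which would otherwise be understated.
3. We will rank viral reads by abundance, recording position, strand, length and extra bases. The filter rests on LCMV alone, so we will adopt it only if a similar family appears.
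4. We will flag reads beginning at either end of either segment with the extra G, seen as a trailing C in reverse-strand records. We will check whether the assemblies already incorporate that base.
5. Abundance will equal 1,000,000 × unflagged 21–23-nt viral reads on both strands ÷ host miRNA reads. Termini will stay unmasked, since likely Dicer products can concentrate there.
6. We will recalculate with flagged 21–23-nt reads included, because the inflation is of unknown size and exclusion may remove some true siRNAs.
7. We will look for a peak near 22 nt on both strands and tally 5′ positions modulo 22 per strand, across each segment and within the terminal 100 nt. We will verify that no single sequence explains the leading register.

Dicer-deficient boa tissue is unavailable for comparison. Without a peak, we will report only candidate siRNA-sized reads.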